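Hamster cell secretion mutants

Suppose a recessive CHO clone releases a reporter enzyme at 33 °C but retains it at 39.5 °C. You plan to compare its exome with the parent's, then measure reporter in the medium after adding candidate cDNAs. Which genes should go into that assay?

1. Keep homozygous, mutant-specific truncations alongside substitutions. A missing protein can make cells heat-sensitive, so a missense-only search can miss the cause. This is established for DIAPH3 in dividing mouse FM3A cells, though its frequency elsewhere is unknown.
2. Leave in genes that look unnecessary at 37 °C, because cells can need a gene only when hotter.
3. Select across the whole secretory process, since one gene's mutants need not stall at the same stage.
4. Test wild-type cDNAs for both variant classes against empty vector at both temperatures.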